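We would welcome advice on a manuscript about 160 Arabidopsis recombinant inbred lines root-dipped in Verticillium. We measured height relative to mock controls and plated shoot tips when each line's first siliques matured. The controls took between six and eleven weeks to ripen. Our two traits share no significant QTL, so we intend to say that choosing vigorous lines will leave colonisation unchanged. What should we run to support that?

Check the route through development time before making that claim, because separate QTL leave it open. Slow lines can be more stunted yet less colonised. Correlate control days to maturity with relative height, then with colonisation, and multiply the coefficients. Two values around −0.55 predict about +0.3, so choosing vigorous lines would mildly favour fungal spread. Compare your product with the observed correlation between the traits, within each experiment, bootstrapping lines for intervals. The direction may differ between crosses, so report your own signs, and select on colonisation directly.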